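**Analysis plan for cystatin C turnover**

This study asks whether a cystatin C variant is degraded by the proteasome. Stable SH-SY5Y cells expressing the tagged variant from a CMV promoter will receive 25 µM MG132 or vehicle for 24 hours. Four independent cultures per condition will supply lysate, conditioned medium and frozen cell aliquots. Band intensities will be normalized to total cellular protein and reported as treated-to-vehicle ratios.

The natural first analysis would count only a stronger band as proteasomal degradation and anything else as its absence. However, prolonged, high-dose MG132 can lower even CMV-driven mRNA, reducing protein severalfold in cells and medium. Because evidence for this is limited, we will measure the transcript in every sample by RT-qPCR, using DNase, controls without reverse transcriptase and verified reference genes. We will report 2^(−ΔΔCt) beside each protein ratio. If both fall, we will classify the blot as inconclusive and measure turnover by a short chase at a dose that preserves mRNA and viability.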